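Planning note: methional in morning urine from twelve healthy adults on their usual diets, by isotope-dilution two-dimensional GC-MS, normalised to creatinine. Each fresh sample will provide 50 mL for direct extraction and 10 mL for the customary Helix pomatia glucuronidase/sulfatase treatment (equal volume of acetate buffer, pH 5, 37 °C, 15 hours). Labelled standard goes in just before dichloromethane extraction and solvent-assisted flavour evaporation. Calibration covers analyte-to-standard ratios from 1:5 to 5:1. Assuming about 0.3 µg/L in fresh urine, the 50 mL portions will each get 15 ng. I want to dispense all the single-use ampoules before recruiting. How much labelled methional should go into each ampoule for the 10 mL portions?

Scaling by volume gives 3 ng, since 10 mL at 0.3 µg/L contains that much and the buffer changes only the concentration. My calibration would then cover 0.6 to 15 ng, or 0.06 to 1.5 µg/L in the original urine. But 0.3 µg/L describes fresh urine, and the standard has to match whatever is present after fifteen hours with the enzyme.

Losses during extraction and evaporation don't worry me, because the label tracks them. Losses during incubation go uncorrected, although methional would have to fall fivefold to leave the range. An increase is harder to bound. Methional has no hydroxyl group to conjugate, so I wouldn't expect much from simple glucuronide or sulfate cleavage. However, Helix pomatia preparations are crude digestive mixtures with side activities, and methional can form by oxidative degradation of methionine.

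Taking urinary methionine as roughly 1 mg/L, an order of magnitude from memory, each portion holds about 10 µg. Converting just 0.2% would give about 14 ng of methional, enough with the native amount to exceed 5:1. At 1% the ratio would be around 25:1, and proteolysis could supply still more precursor. I don't know the actual conversion, but nothing here keeps it that low. Guessing a larger spike is no safer, since 30 ng would put an unchanged sample below the range.

Dispensing everything at 3 ng therefore carries a real risk of leaving the treated series outside calibration. I'll fill the 15 ng ampoules now and hold the others until I've run two or three fresh urines through the exact treatment, with replicate portions spiked at 3, 30 and 300 ng. An enzyme-only blank and urine incubated without enzyme will help show where any increase comes from. The ampoules for the 10 mL portions will then get roughly the geometric mean amount found in the treated pilot samples.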